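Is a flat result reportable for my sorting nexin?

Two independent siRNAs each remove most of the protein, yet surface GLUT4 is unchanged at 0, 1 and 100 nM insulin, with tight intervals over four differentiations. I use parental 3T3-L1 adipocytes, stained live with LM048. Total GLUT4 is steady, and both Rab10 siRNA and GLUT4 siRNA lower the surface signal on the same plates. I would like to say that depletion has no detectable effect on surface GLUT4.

Best answer: Report the knockdown-to-control ratio and its confidence interval at each dose, and state the negative as you propose. Extra caution is needed when such a result comes from cells expressing added, tagged GLUT4, since a reporter can respond normally to insulin yet miss knockdown effects. You stained the native transporter in parental cells, so that concern does not apply. Your controls also show that the antibody is specific and that the assay detects loss of a regulator. Give the extent of depletion alongside the result and write it up.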